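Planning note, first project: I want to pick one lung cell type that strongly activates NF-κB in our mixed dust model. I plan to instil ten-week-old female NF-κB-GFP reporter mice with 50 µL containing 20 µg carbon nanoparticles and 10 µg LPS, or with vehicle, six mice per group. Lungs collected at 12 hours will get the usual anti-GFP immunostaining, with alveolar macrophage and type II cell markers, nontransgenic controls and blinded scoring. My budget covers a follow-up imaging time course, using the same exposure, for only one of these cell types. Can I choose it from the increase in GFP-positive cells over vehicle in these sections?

You need one cell type that responds strongly to this exposure, which is less demanding than finding the earliest or strongest responder. The errors that matter are therefore those that could make a weak responder look strong.

A single 12-hour sample could miss a brief burst of NF-κB activity, but GFP generally outlasts the signalling that induced it, and 10 µg of LPS is a substantial stimulus that should produce detectable reporter by then. Some cells, particularly type II cells, may be responding to macrophage cytokines, and LPS may account for more of the signal than carbon does. Neither undermines your choice, because indirect activation still counts and your follow-up uses the same mixture.

Alveolar macrophages are autofluorescent and can bind antibodies nonspecifically, but your nontransgenic controls reveal that background, while the vehicle group accounts for basal reporter expression and the instillation itself. Neutrophils will be abundant at 12 hours, so overall GFP counts would be misleading, but you are scoring cells identified by markers. Macrophages could also ingest GFP-containing debris, although that tends to appear in discrete vacuoles and is unlikely to mimic widespread cytoplasmic expression.

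Carbon absorbs light and could hide some staining in heavily loaded macrophages. That would lead you to undercount them, without creating a response in type II cells. At worst, you would choose another cell type that also shows a clear increase, which still meets your aim. Similarly, counting positive cells measures how widespread activation is more than its intensity per cell, but a large rise in the positive fraction is a useful basis for an imaging study. Six mice per group, scored blind, should reveal an effect of that size, and if both types respond similarly, either will serve.

There is little risk that this comparison will send your budget to an unresponsive population. Go ahead as planned and choose the cell type with the clearest increase in its GFP-positive fraction over vehicle.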